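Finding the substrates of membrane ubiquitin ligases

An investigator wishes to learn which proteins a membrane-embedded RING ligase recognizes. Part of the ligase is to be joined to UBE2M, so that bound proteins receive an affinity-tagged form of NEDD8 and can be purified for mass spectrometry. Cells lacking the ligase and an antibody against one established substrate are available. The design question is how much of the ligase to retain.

Several lengths should be built from the outset, including short, RING-free cytosolic fragments and the whole protein minus its RING. The latter alone may yield little to screen. For AMFR/gp78, it is expressed but labels poorly, whereas CUE and CUE+G2BR fusions label more and modify even a membrane-anchored substrate. The mechanism is unknown, and this order is not established for other ligases. Candidates are therefore compared by immunoblot against the unfused ligase. Advance those that both increase total NEDD8 conjugation and modify the established substrate, and redesign if none does.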